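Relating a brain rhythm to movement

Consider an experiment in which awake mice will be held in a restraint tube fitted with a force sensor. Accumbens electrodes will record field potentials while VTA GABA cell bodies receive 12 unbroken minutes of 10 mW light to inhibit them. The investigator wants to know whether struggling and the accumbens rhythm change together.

Under these conditions, eNpHR3.0 affects the accumbens rhythm for half an hour, but the effect of the commonly chosen eArch3.0 falls off over a minute. You might suspect the different ions they pump, though that is just a hunch. Other labs' experience is mixed, so record responsive units in a few mice, comparing early, late and post-light firing with unlit restraint. If suppression slips, a shorter exposure is a fair first try. For this 12-minute design, choose eNpHR3.0 and verify it before interpreting the force traces.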